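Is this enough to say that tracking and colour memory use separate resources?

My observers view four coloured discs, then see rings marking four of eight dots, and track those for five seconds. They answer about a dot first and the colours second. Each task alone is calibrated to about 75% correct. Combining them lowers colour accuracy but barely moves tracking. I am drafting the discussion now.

Best answer: Your colours appear before the rings and are tested after the dot response, so tracking sits wholly inside the retention interval. That arrangement lets observers protect tracking at memory's expense. It can erase the visible tracking cost even with calibration like yours and no response preceding the tracking judgement. Your dot response may further damage memory.

Rerun with discs and rings appearing together for about 1.2 seconds. Remove the rings and whiten the discs while the dots move. When motion stops, ring one dot and restore the colours at the same instant. Make that dot a target on half the trials, and change one colour on half. Then, and no sooner, ask one question chosen at random.

Keep the displays unchanged for single-task blocks. With roughly 250 responses per task and load, calculate each observer's logit(single accuracy) minus logit(dual accuracy).

Costs of roughly half a logit to one logit are plausible for both tasks, although the evidence is sparse, so inspect individuals. Mutual losses would indicate competition without identifying its stage.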